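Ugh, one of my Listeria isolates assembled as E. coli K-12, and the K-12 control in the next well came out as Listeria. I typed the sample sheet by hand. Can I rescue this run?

Yes, almost certainly. A clean reciprocal swap usually means two sample sheet entries were transposed, and the reads themselves are fine.

1. Compare the sheet's indexes with your plate map and bench record. Check every row, because a swap between two Listeria isolates wouldn't show up as the wrong species.
2. If you find the typo, keep the original sheet, correct a copy and regenerate the FASTQs. Renaming the two read sets also works if you log it.
3. If the sheet is right, the DNA or indexes were probably swapped at the bench. A species PCR on the two DNA tubes shows whether that happened at extraction or later.
4. Check both read sets with Kraken2 or similar. Each should be essentially one species, with an assembly of about 2.9 to 3.1 Mb for Listeria and 4.6 Mb for K-12. Resequence anything substantially mixed.
5. Compare the Listeria isolates with any earlier serogroup or typing results to confirm that the error stops at those two wells.

With a documented typo and clean reads, I'd use the run. If you can't trace the swap, or the isolate will support an outbreak or regulatory decision, resequence it from the stock culture.

Next time, generate the sheet directly from the plate map and put the control in an asymmetric position that changes with each run.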